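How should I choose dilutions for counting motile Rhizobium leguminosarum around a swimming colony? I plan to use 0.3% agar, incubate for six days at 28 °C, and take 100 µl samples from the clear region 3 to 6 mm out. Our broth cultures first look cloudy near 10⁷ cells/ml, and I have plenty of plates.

Best answer: Your only number was obtained under different conditions from those you will sample. Estimates transplanted like that lean toward their source. Experience in other organisms, for instance, predicts few gene edits far from a DNA cut, but Plasmodium knowlesi gives many, probably because it lacks the usual rival repair pathway.

Starting from broth, you would assume that clear agar must be sparsely occupied. If haze masks cells or swimmers outrun the front, you will dilute too little and get unreadable drops.

Treat that as a suspicion for your species. In Bradyrhizobium diazoefficiens, clear agar holds about 10⁷ CFU/ml at 4 mm out, some 100 times a steep extrapolation, and about 10⁸ between colonies. A pilot will settle yours. Sample inward from well outside the colony, and put each sample into 900 µl of diluent. Vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, then narrow the range around whichever gives about 20 colonies.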